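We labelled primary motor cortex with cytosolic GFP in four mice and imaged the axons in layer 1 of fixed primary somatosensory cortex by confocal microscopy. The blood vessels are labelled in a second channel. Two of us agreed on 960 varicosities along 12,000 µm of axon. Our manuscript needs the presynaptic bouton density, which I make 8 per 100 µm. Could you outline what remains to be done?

Reporting 8 boutons per 100 µm would treat mitochondrial and hollow swellings as synapses while omitting synapses between swellings. In preparations like yours, roughly a third of varicosities may be non-synaptic. Neither scorer agreement nor a size threshold removes that bias.

The estimate you want is 8 × p / s, where p is the synaptic fraction of varicosities and s is the fraction of presynaptic sites detected optically. Evidence is limited and mixed: on some thalamic axons nearly all swellings appear synaptic, and whether that reflects pathway or method is unknown. Check your own axons as follows.

1. Take a region imaged in both channels through volume electron microscopy (EM), spanning at least 40–50 µm on each axis.
2. Register the volumes with an affine fit to vascular branch points.
3. Place a 5 µm box where a GFP axon should lie. Follow every EM axon through it, rejecting any that departs more than 5 µm from the fluorescent path. One usually survives after about 40 µm, but allow more in parallel bundles.
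4. Verify its identity with independently marked varicosities, and use them to anchor nearby matches. Correct any optical tracing mistakes that EM reveals.
5. Examine each confocal varicosity for synaptic specializations, giving p. Search the shafts as well, and divide detected sites by all sites, giving s.
6. Apply the formula, propagate both uncertainties, and resample mice for sampling error.

If you must submit without EM, report 8 varicosities per 100 µm with a labelled sensitivity range. For illustration, assuming p of 0.55–0.95 and s of 0.75–1 gives about 4.4–10.1 boutons per 100 µm.

For fixed layer 1 motor cortical axons scored by confocal, p = 0.63 is a provisional working value, although fixation and scoring criteria may shift it. It gives about 5 synaptic varicosities per 100 µm. That figure omits shaft synapses, so the true density could be higher.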